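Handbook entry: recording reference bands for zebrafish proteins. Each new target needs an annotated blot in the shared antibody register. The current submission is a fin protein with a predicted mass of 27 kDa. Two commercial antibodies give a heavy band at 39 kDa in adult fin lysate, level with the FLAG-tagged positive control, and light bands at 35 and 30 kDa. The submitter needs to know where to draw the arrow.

The usual practice is to mark the heavy shared band, but its support may be misleading. Antibodies with overlapping immunogens can bind the same abundant off-target, and FLAG can slow the control enough to match it. Either light band could be the target.

1. Check the immunogens and obtain an antibody to an unrelated region, because different suppliers do not guarantee independence.
2. Blot untagged, tagged and empty-vector transfections with antibody against the protein. The untagged product gives the reference position.
3. Choose a stage rich in the mRNA, so weak signals become visible.
4. Most importantly, probe equal loads of control and verified knockout or knockdown lysate with every antibody. Score all three bands separately, since the target must weaken wherever it is detected.
5. Mark the band that follows depletion, is recognised through unrelated regions and fits the untagged position. Label bands that survive effective depletion as probably nonspecific.

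Until then, register apparent sizes only. Evidence on the size of tag shifts is limited, so measure yours in step 2.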